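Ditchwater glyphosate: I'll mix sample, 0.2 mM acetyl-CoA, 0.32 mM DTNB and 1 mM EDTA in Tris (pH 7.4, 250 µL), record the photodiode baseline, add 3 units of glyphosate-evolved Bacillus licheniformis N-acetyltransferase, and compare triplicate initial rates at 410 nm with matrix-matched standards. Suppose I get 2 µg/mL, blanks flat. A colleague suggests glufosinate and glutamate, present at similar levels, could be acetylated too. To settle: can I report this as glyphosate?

Your colleague's concern is reasonable in principle, because DTNB detects released coenzyme A regardless of what accepted the acetyl group. Your reading corresponds to about 12 µM glyphosate, and similar masses of glufosinate or glutamate give similar molarities. To inflate the rate by even a tenth, either would need to react roughly a tenth as efficiently as glyphosate.

That is unlikely with this enzyme. Its active site was evolved around glyphosate's particular arrangement of carboxylate, secondary amine and phosphonate, and ordinary amino acids and glufosinate are very poor substrates. The acetyltransferases that confer glufosinate resistance, PAT and Bar, are different enzymes. Measuring initial rates also gives slow side reactions little chance to contribute. The breakdown product AMPA is a more plausible weak substrate, but it would probably need to be in considerable excess to account for much of your signal.

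Ditchwater can also contain coloured matter, sulfide or thiols, and metals that bind glyphosate. Your baseline before enzyme addition reveals direct DTNB reactions, while EDTA and matrix-matched standards deal with metals and general effects on the rate. The flat blanks argue against background acetyl-CoA hydrolysis.

So yes, provided the rate lies within your standard range, you can report about 2 µg/mL glyphosate, stating that it was measured by enzymatic assay. Glufosinate and glutamate at similar levels should not materially change that figure.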